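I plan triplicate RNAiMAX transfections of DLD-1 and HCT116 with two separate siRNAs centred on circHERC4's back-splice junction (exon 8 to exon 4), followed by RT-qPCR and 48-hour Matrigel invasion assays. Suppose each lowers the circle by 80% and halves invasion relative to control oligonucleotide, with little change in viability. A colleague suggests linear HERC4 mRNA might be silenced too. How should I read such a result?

Read it as good evidence that circHERC4 supports invasion in both lines under these conditions. Silencing of linear HERC4 is unlikely to explain it.

The circle does share its exons with the mRNA, but exon 8 runs into exon 4 only at the back-splice junction. An siRNA centred there has only about 10 contiguous bases matching either site in the linear transcript. Efficient Argonaute 2 cleavage needs pairing through the seed and across the centre of the guide, extending several bases beyond it, which neither half provides. A seed match alone can cause microRNA-like repression, but that is usually weak in coding sequence. You can document this for your colleague by running HERC4 primers outside exons 4–8 on the cDNA you will already have.

An 80% knockdown is substantial, and agreement between two siRNAs in two lines makes a quirk of one reagent or cell line less likely. With viability little changed, cell loss cannot account for a halving of invasion. You could report that depleting circHERC4 reduces Matrigel invasion by about 50% in DLD-1 and HCT116.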